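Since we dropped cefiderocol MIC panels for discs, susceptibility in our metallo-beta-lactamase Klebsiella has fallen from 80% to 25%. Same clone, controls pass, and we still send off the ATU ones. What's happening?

The method change is almost certainly responsible for most of it, with discs overcalling resistance. Metallo-beta-lactamase producers, especially NDM, often have cefiderocol MICs near the EUCAST breakpoint of 2 mg/L, so a small bias can flip most of a clone. Zones also depend on disc and agar brand, which the very susceptible control strain may not reveal. Referring only ATU results misses this, because falsely resistant zones below the ATU never get checked.

Your old panels may also have flattered the figure, since some commercial products undercalled resistance and drew a EUCAST warning. Real resistance emerging within the clone is less likely, unless cefiderocol use has been heavy.

To separate these, put discs on about ten stored isolates that were susceptible by panel. If they now look resistant, the change is methodological. Send those and ten recent disc-resistant isolates for reference microdilution in iron-depleted broth. Low MICs implicate the discs, high MICs in both sets implicate the panels, and high MICs only in recent isolates suggest evolution, such as cirA loss. Try a second disc and agar brand on the same set.

Meanwhile, refer all of these Klebsiella with zones within or below the ATU, report them as pending until the MIC is back, and tell the clinicians. As that will be most of them, it may be simpler to return to microdilution as the primary test, using a validated product. Mark the method change on your antibiogram so nobody reads it as a trend, and treat 25% as a provisional lower estimate until the disc-resistant isolates have MICs.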